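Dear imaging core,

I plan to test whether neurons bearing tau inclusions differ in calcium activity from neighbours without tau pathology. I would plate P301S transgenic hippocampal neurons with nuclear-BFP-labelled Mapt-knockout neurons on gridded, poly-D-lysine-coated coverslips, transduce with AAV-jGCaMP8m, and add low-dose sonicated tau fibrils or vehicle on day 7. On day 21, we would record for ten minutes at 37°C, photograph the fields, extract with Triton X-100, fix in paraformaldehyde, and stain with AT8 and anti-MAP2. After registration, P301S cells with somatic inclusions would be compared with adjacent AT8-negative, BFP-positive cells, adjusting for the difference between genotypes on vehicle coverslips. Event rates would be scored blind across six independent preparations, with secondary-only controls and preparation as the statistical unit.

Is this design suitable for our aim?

I'll start with what survives the processing. Triton before fixation should release soluble proteins within minutes, which usefully leaves aggregated tau for AT8 to detect, but may also remove GCaMP and any BFP not anchored to chromatin. That would be serious if genotype were assigned afterwards. However, you photograph the living fields on a grid, so provided those images include the blue channel, identity is already recorded.

Next I wonder whether fourteen days gives too little pathology, or so much that no clean neighbours remain. Seeded P301S neurons generally develop inclusions over roughly one to two weeks, while knockout cells have no tau to template. The timing therefore seems reasonable, and the vehicle coverslips address the baseline genotype difference.

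The comparison that worries me is between shared and independent calcium events. By day 21, hippocampal cultures commonly fire in network bursts that recruit nearly every neuron. As a rough illustration, with six shared bursts and one independent event per minute, halving a cell's independent activity lowers its total rate by only about seven percent. Moreover, spikes within a burst arrive perhaps 10 to 50 milliseconds apart, whereas jGCaMP8m decays over roughly 100 to 200 milliseconds. A neuron firing three spikes and a neighbour firing ten could each register one event. Vehicle adjustment cannot recover a difference lost in counting, and amplitude helps only partly because the indicator can saturate during strong bursts.

I think the design is suitable with one change to the analysis: identify network bursts, then score each cell's participation and response size during them separately from its event rate between them. I am fairly confident in the labelling and controls, and moderately confident that synchrony will be strong enough to matter. Without that separation, the main risk is reading matched event rates as evidence that inclusions leave activity unchanged.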